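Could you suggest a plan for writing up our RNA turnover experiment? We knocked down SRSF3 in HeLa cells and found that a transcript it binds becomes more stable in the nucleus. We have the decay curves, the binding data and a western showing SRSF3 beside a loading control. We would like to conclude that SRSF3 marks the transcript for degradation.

Extend the western before you write. In HeLa, removing SRSF3 also reduces the exosome adaptor NEXT, so even a bound transcript may persist through a shortage of decay machinery. Probe control and knockdown lysates for SRSF3, the NEXT subunits RBM7, ZCCHC8 and MTR4, the exosome subunit RRP40 and your loading control, using diluted control lysate as a scale. Measure a known NEXT substrate in nuclear RNA too. If NEXT drops or goes unmeasured, say that SRSF3 promotes turnover directly or indirectly, and discuss NEXT loss explicitly.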